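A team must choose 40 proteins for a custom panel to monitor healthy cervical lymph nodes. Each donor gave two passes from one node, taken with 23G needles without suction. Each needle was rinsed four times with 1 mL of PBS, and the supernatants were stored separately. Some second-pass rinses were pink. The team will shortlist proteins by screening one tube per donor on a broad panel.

1. Which tube should determine the shortlist?

Use the second pass's first flush. Rinsing dilutes needle contents roughly a hundredfold, and poorer, less consistent first-pass recovery could eliminate useful candidates.

2. How can they tell whether blood explains a candidate?

They should flush an identical needle of matched finger-prick blood with 1 mL of PBS, process it identically, and favor proteins detected only in aspirates under one detection rule. Color alone cannot decide.

3. How certain is the tube choice?

Evidence is sparse, so piloting both passes for abundance and consistency is worthwhile.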